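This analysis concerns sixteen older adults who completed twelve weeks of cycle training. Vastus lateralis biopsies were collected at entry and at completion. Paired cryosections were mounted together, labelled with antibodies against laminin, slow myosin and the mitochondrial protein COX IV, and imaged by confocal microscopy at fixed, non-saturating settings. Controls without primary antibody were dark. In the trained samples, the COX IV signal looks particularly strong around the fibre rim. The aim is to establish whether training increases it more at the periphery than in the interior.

Compare the peripheral and central signals directly in the existing images, using the usual paired analysis.

A bright rim would call for independent confirmation if it were triglyceride stained with Oil Red O. That dye can miss droplets and may pick up membrane lipids, so storage and use can appear more peripheral than they are. BODIPY 493/503 or electron microscopy is then needed. Here the signal comes from an antibody against a mitochondrial protein. No lipid dye contributes to it, and a second lipid stain would have nothing to check.

The analysis will proceed as follows.

1. An analyst blinded to visit will trace fibre borders from laminin and classify fibres by myosin labelling. Torn, folded and obliquely cut fibres will be excluded before COX IV is measured.
2. Each fibre will be split into a band extending 2 µm inward from its border and a central remainder. A 5 µm band will serve as a sensitivity analysis.
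3. Mean intensity will be measured in each region, and the background from the matching control section will be subtracted. Using means prevents the larger central area from dominating the comparison.
4. Values will be averaged for each participant, visit, fibre type and region. Repeated subsampling will show whether enough fibres have been measured for stable means.
5. Repeatability will be estimated from the same fibres in serial sections, as 100 × SD / mean.
6. A mixed model for each fibre type will include region, visit and their interaction, with participant as a random effect. Log-transformed intensities will be used so that the interaction compares proportional gains.

Both regional changes will be reported with confidence intervals. If the interaction shows a larger peripheral gain at both band widths, we will conclude that training preferentially increased COX IV labelling at the fibre periphery.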